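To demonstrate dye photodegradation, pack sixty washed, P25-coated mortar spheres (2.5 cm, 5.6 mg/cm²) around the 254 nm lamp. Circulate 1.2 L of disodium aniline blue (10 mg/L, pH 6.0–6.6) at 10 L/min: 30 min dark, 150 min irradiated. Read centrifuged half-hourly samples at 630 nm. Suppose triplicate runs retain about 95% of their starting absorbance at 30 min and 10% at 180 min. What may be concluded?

Dye sticking to the mortar or coating would also lower absorbance, but the dark period shows how little is lost that way. The solution passes through the bed about 250 times in those 30 minutes and loses only 5%. Adsorption normally slows as sites fill, and even at an undiminished rate it would remove only about 30% by 180 minutes, against the 90% observed. Centrifuging removes shed particles that could distort the readings. The illuminated reactor therefore photodegrades aniline blue, as measured by loss of its colour: absorbance falls by about 90% overall, with 85 of those percentage points lost during the 150 minutes of irradiation.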